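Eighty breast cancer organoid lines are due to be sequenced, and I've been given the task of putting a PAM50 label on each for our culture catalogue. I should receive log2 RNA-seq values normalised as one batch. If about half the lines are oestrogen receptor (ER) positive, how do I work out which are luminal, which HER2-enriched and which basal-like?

Most people would draw 30 ER-positive and 20 ER-negative lines, subtract their gene medians from everything, and accept the centroid with the highest Spearman correlation. In tumour RNA-seq, though, a different draw changes about one call in twenty, since moving the reference flips near-ties. I'll assume my organoid calls depend on the draw too.

In large tumour cohorts, recentring on the average of within-class averages removes much of that disagreement. It is untested in a small collection like mine, so the size of the benefit is unknown, but it is the first thing to try.

I'll group all 80 lines by their preliminary calls, average each gene's original log2 values within each group, and average the group means equally, omitting Normal-like if scarce. Then I'll subtract this reference from the original values and reclassify.

I'll compare ten starting draws with and without recentring, noting each line's top-two correlation gap. I'm looking for fewer flips, confined to near-ties; otherwise I'll inspect normalisation and the collection's composition. With that pattern, I'll save the reference and catalogue the second calls, marking near-ties.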